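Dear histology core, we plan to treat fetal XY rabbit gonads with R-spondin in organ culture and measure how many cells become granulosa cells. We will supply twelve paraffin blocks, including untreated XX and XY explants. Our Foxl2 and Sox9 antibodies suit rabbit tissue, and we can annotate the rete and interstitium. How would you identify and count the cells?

Thank you for the details. Whatever definition we choose will be applied in a species and condition for which it wasn't established. Markers often turn out to have other bearers after such a move, which inflates the intended population. An antibody for collecting astrocytes, for instance, also collects myelin-lineage cells from young mouse brain, probably because some share its target.

The tempting definition here is Foxl2-positive and Sox9-negative. In XY Znrf3 mutant mice, where WNT signalling is also raised, that includes an enlarged, feminised population of supporting-like cells. They appear to extend outside the rete, so your annotations might leave them in and exaggerate the treatment's effect. We can only suspect this in rabbit.

We suggest staining Pax8 alongside your two markers, first testing it on rabbit mesonephric tubules. We would take the threshold from negative controls, because in the mouse the Foxl2-rich supporting-like cells express Pax8 only weakly. You would receive separate counts of double-positive cells and candidate granulosa cells for each pole, the centre and the mesonephric border. As no known marker resolves these types cleanly, please reserve unfixed explants from each group for single-cell RNA sequencing before reporting firm proportions.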